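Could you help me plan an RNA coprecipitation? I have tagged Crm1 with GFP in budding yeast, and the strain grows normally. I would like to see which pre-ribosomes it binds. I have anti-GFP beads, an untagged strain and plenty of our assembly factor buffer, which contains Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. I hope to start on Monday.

That stock can give you Crm1 stripped of every pre-ribosome, including early 35S particles, however well it handles assembly factors. For capture and washing, make up 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mem sodium vanadate and 0.2% NP-40, adding protease and RNase inhibitors. You should see 35S, 27S and 20S with no extra Ran. Changing only the detergent may not suffice. This advice has modest evidence behind it, so run half of Monday's extract in each buffer.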